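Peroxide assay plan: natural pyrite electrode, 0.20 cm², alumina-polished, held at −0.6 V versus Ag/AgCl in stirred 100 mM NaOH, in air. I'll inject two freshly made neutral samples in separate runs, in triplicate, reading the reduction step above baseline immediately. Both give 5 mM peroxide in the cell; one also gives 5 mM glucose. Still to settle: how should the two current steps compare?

Let's follow a peroxide molecule from the sample tube. It waits in fresh, neutral solution, where it barely reacts with glucose without a catalyst. On injection it meets roughly pH 13 and, with a pKa near 11.6, mostly becomes the hydroperoxide anion. Within seconds, stirring carries it to the pyrite, where it is reduced. That journey is the same in both runs.

Could glucose consume it on the way? In alkali, glucose slowly forms enediols and fragments that peroxide can oxidise, so a mixture left standing in NaOH could lose signal. But that chemistry only starts at injection. To lose even 5% in a ten-second reading, we would need a peroxide half-life of about two minutes, far shorter than we would expect at room temperature and these concentrations. Glucose also takes up a few millimolar hydroxide as it ionises, which hardly shifts the pH of 100 mM NaOH. Our molecule therefore arrives intact and in the same form.

Could glucose react at the electrode when it gets there? An oxidation current would subtract from our reduction step, and at equal concentrations it would need to run at an appreciable fraction of the peroxide rate. Platinum or gold can oxidise glucose at fairly low potentials in alkali, but pyrite is not a comparable catalyst, and the nickel or copper oxide routes that impurities might offer need much more positive potentials than −0.6 V. Glucose is not appreciably reduced here either, and it is unlikely to adsorb strongly enough to block the surface. Dissolved oxygen does contribute current, but it is present in both baselines and is subtracted.

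We should expect the two reduction steps to be essentially equal, with a ratio close to one within the scatter from injection and polishing. The plan is sound as written, with each step read as soon as mixing gives a plateau.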